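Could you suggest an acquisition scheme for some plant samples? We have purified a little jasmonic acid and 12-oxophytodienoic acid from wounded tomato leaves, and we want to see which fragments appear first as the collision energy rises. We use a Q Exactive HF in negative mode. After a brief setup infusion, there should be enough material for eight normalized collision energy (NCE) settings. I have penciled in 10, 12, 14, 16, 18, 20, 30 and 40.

Use 10, 18, 20, 22, 24, 27, 32 and 40 instead. Lipid mediators on the HF often give nearly identical spectra up to about NCE 18, so five of your proposed settings could tell you the same thing.

That boundary may differ for your plant compounds, so compare replicates at 10, 18 and 20 during setup. If 10 and 18 differ beyond scatter, restore some low settings. If all three match, look higher and move the closely spaced points to where change begins. Interpret fitted curves only above that boundary.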